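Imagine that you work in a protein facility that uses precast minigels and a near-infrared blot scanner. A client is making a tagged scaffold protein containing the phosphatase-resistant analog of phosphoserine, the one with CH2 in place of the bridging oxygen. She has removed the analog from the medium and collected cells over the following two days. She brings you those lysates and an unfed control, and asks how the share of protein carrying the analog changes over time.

A hasty report could tell her that there was hardly any analog to begin with. You would choose Phos-tag, reason that the phosphonate's higher second pKa means weaker binding, and run a long gel to open up the space between serine and phosphoserine. But the analog can travel much more slowly than either. You would be searching the wrong space while the extra running time blurred the real band overhead.

So begin by making three versions of her scaffold in E. coli, with serine, phosphoserine and analog at the site. You need them because the evidence for this order is slim, its mechanism is unsettled, and your precast chemistry may change the spacing.

Now comes the decisive step. Find the shortest run that leaves the analog standard tight and clearly separated. An 8% Phos-tag gel at 25 mA for 100–120 minutes is a starting point to adjust for your cassette. If you see smearing, reduce the time first. Serine and phosphoserine will sit together, and you should let them. If she wants those distinguished, give them a second, longer gel.

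Next, load the time points beside the standards and the unfed control. Add wild-type scaffold from the same cells, because native phosphorylation can produce extra bands. Blot the resolving gel from top to bottom and scan without saturation. Find the high band that matches the analog standard and is absent from unfed cells. Divide its intensity by the sum of the upper and lower bands, and plot that fraction against time. Expect a lower band even at time zero, and titrate the analog if she needs a better starting level.

Finally, check that the two bands collapse into one on ordinary SDS-PAGE. Send material for tandem mass spectrometry, searching for analog, phosphoserine, serine from dephosphorylation, and glutamine from amber readthrough.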